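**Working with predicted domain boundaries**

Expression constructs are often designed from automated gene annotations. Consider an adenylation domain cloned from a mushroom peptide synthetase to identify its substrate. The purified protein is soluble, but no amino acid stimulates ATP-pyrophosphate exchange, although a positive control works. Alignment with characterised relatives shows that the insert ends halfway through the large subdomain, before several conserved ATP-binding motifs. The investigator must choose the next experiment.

Most people would first redesign the construct, and here they would be right. An intact domain that is silent in exchange deserves a hydroxylamine trapping screen beforehand, because it may catalyse adenylation without the reverse reaction that labels ATP. This fragment, however, lacks part of the active site. It cannot make an adenylate for either assay to detect.

Extend the insert to cover both subdomains and all conserved motifs, and consider retaining the upstream condensation domain for stability. Then purify the complete protein and repeat the ordinary exchange screen.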